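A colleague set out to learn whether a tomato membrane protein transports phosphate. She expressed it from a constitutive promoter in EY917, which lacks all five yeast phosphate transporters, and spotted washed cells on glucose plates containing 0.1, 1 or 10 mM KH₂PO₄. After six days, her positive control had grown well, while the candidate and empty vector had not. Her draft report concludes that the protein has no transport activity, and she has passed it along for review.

The conclusion is premature, because these plates show only that the protein cannot meet the cell's whole phosphorus demand. She should repeat the series with and without 1 mM glycerol-3-phosphate, adding a zero-phosphate pair. This organic source maintains basal growth, against which modest uptake may become visible. Precultures should contain it too, followed by washing and four hours without phosphorus. If the candidate then surpasses the empty vector on supplemented plates, and only when phosphate is present, weak activity is likely. Experience with the supplement is narrow, so proof requires radiolabeled uptake.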